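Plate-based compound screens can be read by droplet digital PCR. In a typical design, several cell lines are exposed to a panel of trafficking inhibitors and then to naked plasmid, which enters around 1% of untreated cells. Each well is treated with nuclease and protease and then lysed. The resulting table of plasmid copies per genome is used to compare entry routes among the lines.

A whole-well lysate does not record which cells supplied its DNA. When uptake is rare, slight drug damage to the majority can admit more plasmid than the minority ever internalized. Signals may climb tenfold or more despite enzyme stripping, and precise droplet counting cannot separate the sources. Because a compound may injure one line and spare another, differences in fragility can pass for differences in route.

Pair the screen with an imaging plate covering each line, compound and dose. Use fluorescent plasmid to measure f, the fraction of untreated cells with internal signal after protease stripping. Include an impermeant dye during exposure to find d, the fraction made leaky. Estimate k as the plasmid brightness of leaky cells divided by that of competent cells.

Leakage adds about kd/f to the treated-to-control ratio. Retain only conditions where this is much smaller than the reduction sought, and require reproducible decreases from independent inhibitors before assigning a route. This filter rests on reasoning and has not been validated, so examine images of high-signal conditions for injury.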